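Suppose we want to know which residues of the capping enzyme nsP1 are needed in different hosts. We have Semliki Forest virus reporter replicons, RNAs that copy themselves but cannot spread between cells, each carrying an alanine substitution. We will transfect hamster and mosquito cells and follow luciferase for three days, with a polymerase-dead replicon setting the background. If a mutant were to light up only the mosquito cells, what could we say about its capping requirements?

Nothing yet, because luciferase doesn't tell you which genome made it. There is a chikungunya replicon whose double-alanine mutant is defective in mammalian cells and looks normal in mosquito cells, where wildtype sequence can take over within three days. A polymerase-dead control misses that entirely. Whether our Semliki Forest mutants do the same is something we have to find out.

So save RNA at 24, 48 and 72 hours. Take the 48 to 72 hour samples from the glowing cells, amplify across the substitution by RT-PCR, and Sanger sequence the product. Include the input transcript and a reaction without reverse transcriptase. Then look at the peaks yourselves.

Do you see wildtype? Then the light cannot be reported as mutant fitness. Try a fresh, verified clone, and sequence that run too. Do you see only mutant? It might be leftover input, so require RNA levels well above the dead control by quantitative RT-PCR, then read the remaining coding region for compensatory changes.

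We will discuss capping requirements only for mutants whose replicated RNA is still mutant.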